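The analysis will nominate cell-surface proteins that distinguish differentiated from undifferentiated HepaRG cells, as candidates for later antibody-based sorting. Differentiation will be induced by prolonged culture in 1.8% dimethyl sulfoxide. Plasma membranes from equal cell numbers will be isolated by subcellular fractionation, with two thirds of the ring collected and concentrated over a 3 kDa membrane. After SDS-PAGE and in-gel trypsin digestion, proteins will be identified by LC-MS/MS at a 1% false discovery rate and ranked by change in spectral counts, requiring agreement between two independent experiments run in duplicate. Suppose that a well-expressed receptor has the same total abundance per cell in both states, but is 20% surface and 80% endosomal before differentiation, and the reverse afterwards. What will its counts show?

From the receptor's position, what matters is which membrane surrounds it when the cell breaks. Until harvest, it cycles between surface and endosomes, with the balance set by the cell's state. During washing and collection, a warm wait could allow redistribution within minutes, and trypsin could remove its exposed domain. However, differentiation built up over weeks will not reverse during a brief wash, and chilling largely stops trafficking. Erasing the contrast would require most of the surface pool to move or be cleaved, which is unlikely with ordinary cold, nonenzymatic harvesting.

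After homogenization, the receptor stays in its membrane fragment and travels according to that fragment's properties. Some endosomes will accompany the plasma membrane into the ring, so internal receptor will be counted too. If endosomes are recovered at a quarter of the efficiency of plasma membrane, an illustrative figure, the signals become 20 + 20 = 40 before differentiation and 80 + 5 = 85 afterwards, roughly a twofold rise. Even at half the efficiency, they are 60 and 90. The difference disappears only when the two compartments are recovered equally well, meaning no enrichment over endosomes at all. Some compression is likely, but complete cancellation is not.

Collecting two thirds of the ring should reduce both samples similarly, and the receptor is far too large to pass the 3 kDa membrane. By the time it is denatured and digested, its location has already been recorded by its inclusion in the fraction, and a well-expressed protein should provide enough spectra to reveal a substantial change.

Its counts should therefore be higher in differentiated cells, despite unchanged total abundance. The ideal increase is fourfold, with roughly two- to threefold more plausible after endosomal carryover and count saturation. It would be a legitimate sorting candidate, to be confirmed by antibody staining of intact cells.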